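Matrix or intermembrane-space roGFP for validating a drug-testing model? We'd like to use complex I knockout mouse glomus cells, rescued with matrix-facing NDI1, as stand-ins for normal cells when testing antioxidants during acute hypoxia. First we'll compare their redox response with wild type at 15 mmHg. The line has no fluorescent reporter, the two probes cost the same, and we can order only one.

Spectral contamination from the transgene would be the common worry, but you have no reporter to cause it. The harder issue is that your model reaches its response through non-native hardware. Such a system can imitate the endpoint while producing the active molecules elsewhere, and that matters when drugs are meant to intercept those molecules.

An intermembrane probe would show hypoxic oxidation in both lines, so the model would pass. Yet NDI1 probably supplies that signal by making peroxide in the matrix, from which it escapes. An antioxidant that concentrates there might then look effective against a source that normal cells lack.

Order the matrix probe, which samples the space that the new enzyme faces. Although the evidence is still slim, hypoxia reduces matrix oxidants in ordinary glomus cells and increases them in cells carrying NDI1, with or without complex I. Compare your line against NDI1-free wild type, measuring the shift in F400/F484 before reoxygenation, confirming recovery, and testing responsiveness with 0.1 mM hydrogen peroxide. If the shifts have opposite signs, as expected, the rescued cells don't reproduce normal redox signalling, and the antioxidants should be tested in wild type.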